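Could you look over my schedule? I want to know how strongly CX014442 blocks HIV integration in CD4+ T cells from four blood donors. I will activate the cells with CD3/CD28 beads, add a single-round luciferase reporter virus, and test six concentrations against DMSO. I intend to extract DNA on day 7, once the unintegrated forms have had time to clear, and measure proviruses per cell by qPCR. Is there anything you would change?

Add a harvest on day 3. In these cells, untreated integrated copies fall sharply between days 3 and 7, while copies hold steady with CX014442 above its IC50. Your DMSO reference will shrink as you wait, making the drug look weaker even with an integration-specific assay. The probable reason is that reporter-expressing cells are outgrown, while cells whose proviruses the drug has quieted keep pace.

Sample replicate cultures from each donor on both days. Run nested Alu-LTR qPCR, subtract background estimated from uninfected cells and reactions without Alu primers, and normalize to CCR5. Express each dose relative to that day's DMSO value.

Then divide day 7 copies by day 3 copies for DMSO and all six concentrations. If this ratio changes with dose, the late counts cannot be read as initial integration. If it is similar throughout and signals exceed background, either day will serve.

Nobody has tested which day is more accurate, so treat day 3 as a working estimate. Fit your IC50 to it and report both curves.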